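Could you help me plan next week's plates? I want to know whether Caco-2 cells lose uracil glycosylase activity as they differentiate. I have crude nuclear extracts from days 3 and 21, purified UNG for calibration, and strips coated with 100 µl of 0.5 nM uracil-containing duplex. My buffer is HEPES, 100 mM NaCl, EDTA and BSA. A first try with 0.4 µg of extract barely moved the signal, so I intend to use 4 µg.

Add herring sperm DNA at 1 µg/ml to every well, standards included, before raising the load. Otherwise, going beyond about 0.5 µg will likely reduce cleavage further, probably because extract proteins coat your small supply of duplex. Competitor diverts them, which your salt and BSA will not reliably do.

That threshold is only a guide, so try several competitor concentrations at 4 µg. Take the lowest that gives the most cleavage without affecting purified UNG. Then serially dilute both extracts and compare the two days where calculated activity per microgram stays constant.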